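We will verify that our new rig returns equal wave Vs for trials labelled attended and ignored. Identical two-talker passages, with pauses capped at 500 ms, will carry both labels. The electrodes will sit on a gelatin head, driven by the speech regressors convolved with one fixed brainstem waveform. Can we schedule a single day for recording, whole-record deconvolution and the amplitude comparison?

Review: Deconvolving across interruptions can let a slow response leak beneath a fast one, provided that something generates it. In listeners, the cortex does so. Its offset and onset responses to 500 ms pauses vary with attention and smear across zero lag, so the EEG must be zeroed during either talker's long pauses.

Your gelatin head has no cortex and attends to nothing. Its drive contains only the fixed brainstem waveform, so the pauses cannot produce that shift. Using the same passages under both labels also avoids the story differences that matching narrators would leave.

The schedule is therefore sound. Deconvolve the complete recordings without masking and compare the peaks at 4–9 ms. Any difference beyond noise would point to the rig or its software.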